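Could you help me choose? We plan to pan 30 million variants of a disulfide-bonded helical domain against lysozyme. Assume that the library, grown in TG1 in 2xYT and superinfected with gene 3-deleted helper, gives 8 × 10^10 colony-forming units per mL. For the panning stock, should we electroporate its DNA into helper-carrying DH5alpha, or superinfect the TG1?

You have diverse producers that can be entered by their own product, which might let harmful members spread through the culture. That is one proposed reason why some superinfected libraries yield several logs less than their parent scaffold. Those libraries are better made in F-negative cells already carrying the helper.

For that to matter, though, your variants must actually depress production. A good titer from the parent would leave the question open, but your figure is for the library itself, and it's normal. One mL holds about 2,700 copies per clone on average. Switching would add an electroporation for no demonstrated benefit, so superinfect the TG1 as usual.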